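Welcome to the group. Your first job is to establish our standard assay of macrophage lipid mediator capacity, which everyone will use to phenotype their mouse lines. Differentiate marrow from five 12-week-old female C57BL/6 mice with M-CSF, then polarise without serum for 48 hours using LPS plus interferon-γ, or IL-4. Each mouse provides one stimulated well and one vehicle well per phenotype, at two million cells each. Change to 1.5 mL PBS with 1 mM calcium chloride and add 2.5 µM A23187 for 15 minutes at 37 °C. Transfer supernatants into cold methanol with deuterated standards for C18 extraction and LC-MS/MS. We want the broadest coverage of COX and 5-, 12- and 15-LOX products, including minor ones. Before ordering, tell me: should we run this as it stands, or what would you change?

The handling looks sound to me. PBS with calcium supports phospholipase A2 and 5-LOX activation, and cold methanol with deuterated standards stops the reaction and tracks recovery. Five mice with paired vehicle wells is reasonable for establishing an assay, and using one sex limits the reference values without undermining the method. Two days without serum could stress the cells, particularly with LPS and interferon-γ, but it also avoids serum lipid background, and I wouldn't change it on suspicion alone.

Does the stimulus suit your aim, though? A23187 gives a rapid calcium surge that is very effective at releasing arachidonate and driving leukotriene synthesis. COX-2 induced during polarisation should supply prostaglandins too. Coverage of the remaining products is less assured. Macrophage 12/15-LOX output can build over a much longer period, and minor products needing successive oxygenations may still be below detection at 15 minutes. Simply extending ionophore exposure risks killing the cells, whereas a bacterial stimulus can sustain production over hours.

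Then I have to ask whether the enzyme will be there at all. IL-4 strongly induces 15-LOX in human macrophages, but mouse marrow macrophages grown in M-CSF often express little Alox15 compared with resident peritoneal cells. The mouse enzyme also makes mainly 12-HETE, and some 15-HETE can come from COX or autoxidation. So you could get excellent prostaglandin and leukotriene signals while leaving a whole branch near the detection limit. That is a risk I'm inferring, but in a shared assay it could make real differences between lines invisible.

I'm fairly confident this warrants a small pilot before you fix the standard, though I can't say which stimulus will win. Order enough to compare your ionophore condition with sterile Staphylococcus aureus conditioned medium for about three hours in both phenotypes, each with its matched vehicle. Include resident peritoneal macrophages as a positive control for 12/15-LOX, so we can distinguish weak stimulation from unsuitable cells. Then adopt the condition that reproducibly quantifies the most products across the pathways.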